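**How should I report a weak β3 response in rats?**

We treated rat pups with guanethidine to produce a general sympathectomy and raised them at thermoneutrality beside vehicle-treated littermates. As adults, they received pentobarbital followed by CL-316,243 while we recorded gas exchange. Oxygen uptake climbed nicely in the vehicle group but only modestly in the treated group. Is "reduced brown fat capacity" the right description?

**Best answer:** Traces like these can arise with healthy fat. Pentobarbital depresses circulation and breathing, and sympathectomized animals probably cannot compensate enough to supply the stimulated tissue. The evidence is limited and comes from mice, so check it in your rats.

Repeat the recording without anesthesia in a thermoneutral chamber. After acclimation, inject saline to reveal the handling response, wait for a stable baseline, and give CL. Compare the sustained increases, excluding injection spikes. Then measure CL-stimulated respiration in collagenase-digested brown fat. Use your description only if the tissue results support it.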